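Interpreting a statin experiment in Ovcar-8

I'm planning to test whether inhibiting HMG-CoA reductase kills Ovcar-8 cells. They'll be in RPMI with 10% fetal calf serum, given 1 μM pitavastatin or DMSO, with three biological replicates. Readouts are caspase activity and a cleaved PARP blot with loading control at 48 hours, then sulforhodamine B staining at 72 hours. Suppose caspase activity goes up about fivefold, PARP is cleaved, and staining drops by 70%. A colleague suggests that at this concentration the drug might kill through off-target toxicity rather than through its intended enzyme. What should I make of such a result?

I'd start with whether the cells are dying, since a fall in sulforhodamine B staining could simply reflect growth arrest. A fivefold rise in caspase activity together with cleaved PARP makes arrest alone untenable, although slower proliferation may contribute to the 70% drop.

Then I'd weigh your colleague's suggestion. These readouts report apoptosis whatever its trigger, so they can't identify the target themselves. But pitavastatin inhibits HMG-CoA reductase at low nanomolar concentrations, and needing around 1 μM in cells is unsurprising given serum binding, limited uptake outside the liver and compensatory upregulation of the enzyme. Nonspecific statin toxicity is mainly a concern at tens of micromolar. An off-target explanation would need a second, fairly potent lethal activity, when the known one is already sufficient to explain the result.

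I also wonder whether serum would protect the cells from reductase inhibition by supplying cholesterol. It does supply cholesterol, but ordinarily too little of the isoprenoids needed for protein prenylation. Losing geranylgeranylation of small GTPases is a well-established route to statin-induced apoptosis, and death over two to three days fits that gradual depletion.

I'd conclude that pitavastatin induces apoptosis in Ovcar-8, very probably by inhibiting HMG-CoA reductase. To demonstrate the mechanism directly, I'd add mevalonate at roughly 100–200 μM alongside the drug. I expect it to largely abolish caspase activation and PARP cleavage and restore staining, with geranylgeraniol at about 10 μM probably doing much the same.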